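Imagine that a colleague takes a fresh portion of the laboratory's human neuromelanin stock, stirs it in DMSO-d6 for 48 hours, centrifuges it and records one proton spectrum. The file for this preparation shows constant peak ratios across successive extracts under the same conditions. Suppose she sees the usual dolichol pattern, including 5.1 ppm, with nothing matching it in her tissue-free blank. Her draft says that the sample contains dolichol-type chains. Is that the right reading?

Her reading is right. A first extract of a barely soluble pigment can mislead when it is dominated by a minor compound that later washes out, which is why an unfamiliar pellet is extracted repeatedly before assignment. This preparation is already known to give constant ratios, so one extract is enough. She also claims only that dolichol-type chains are present, which requires no proof of covalent attachment. With the blank clear, she should keep the sentence and report the spectrum as it is.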